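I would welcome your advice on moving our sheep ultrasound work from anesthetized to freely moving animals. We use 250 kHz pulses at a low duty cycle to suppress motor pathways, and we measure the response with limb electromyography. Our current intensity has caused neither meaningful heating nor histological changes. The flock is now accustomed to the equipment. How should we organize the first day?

Begin by giving each sheep a ten-second test sonication, lowering the intensity and repeating until it shows no reaction. Most may shake their heads or move abruptly at your current level, because healthy tissue and a low duty cycle do not guarantee tolerance when awake. Anticipate ending around one third of that level, roughly 5 W/cm² in situ. Support for this figure is limited, so trust each animal's behavior. Record its final setting, then check its electromyogram for a small, reversible decrease opposite the target, which can still be detected at such doses.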